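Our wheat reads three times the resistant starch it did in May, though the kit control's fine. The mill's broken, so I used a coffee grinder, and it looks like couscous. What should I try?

Grind it finer, because the coffee grinder is almost certainly the cause. In pieces the size of couscous, much of the starch is shielded from the enzymes, survives the digestion and gets counted as resistant. The kit control is already a fine powder, so it wouldn't show the problem.

1. Borrow a mill if you can, ideally with the screen size you used in May (usually 0.5 or 1 mm). A feed or soil lab may have one, and this gives the best match to your earlier results.
2. Otherwise, grind about 20 g in the coffee grinder in 10 to 15 second bursts, shaking between bursts and letting it cool. Sieve at 0.5 mm and regrind what stays on top until everything passes, finishing with a pestle and mortar if needed.
3. Recombine it all and mix well. Don't throw away the stubborn bits, since they are rich in bran and losing them changes the sample.
4. Run the coarse and reground material side by side in duplicate, with the kit control and any flour left from May. Measure moisture too, so you can compare on a dry basis.

If the reground wheat drops to about the May value while the coarse stays high, you have your answer. If it drops only partway and the May flour reads as before, the grind is probably still too coarse, so send the grain out for milling. Should properly milled grain still read high, check that it is the same lot and variety.

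If the May flour now reads high as well, look at the digestion. Make fresh enzyme solution and check that the flour stays suspended during shaking, since wholemeal can clump more readily than the control. A new lot of pancreatic α-amylase can also shift wholemeal results without moving the control, so if yours has changed since May, reassay the samples you want to compare together with one lot.

Repeat anything else that went through the coffee grinder, as the error varies too much with particle size to correct with a factor. Keep a sealed jar of well-milled wheat to include in future runs.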